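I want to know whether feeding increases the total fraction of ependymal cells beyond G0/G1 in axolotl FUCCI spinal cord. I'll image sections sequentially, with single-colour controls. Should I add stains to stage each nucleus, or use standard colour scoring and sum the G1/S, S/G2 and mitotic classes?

Bleed-through is the obvious worry, but your sequential imaging and controls cover it.

More interesting is letting a label define a class, which inflates that class if outsiders share the label. A driver for Merkel touch cells in mouse skin does this in the mouth, where it can mark mostly other cells. Similarly, axolotl FUCCI can be double-positive at G2/M as well as G1/S. The evidence is mixed, so anyone reporting G1/S separately should check.

To mislead you, though, the error would have to move cells into or out of your sum. A G2/M nucleus misfiled as G1/S is beyond G0/G1 either way.

Go with standard scoring. Add double positives, mCherry-only nuclei and mitoses, counting each cell once, divide by all scored nuclei, and compare that pooled fraction between groups, animal by animal.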